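Dear student,

Anyone isolating muscle stem cells might assume that putting them on ice afterwards keeps them as they were. Unfortunately, digesting the muscle has already switched on stress enzymes that push them towards premature activation and death. Protection has to begin at harvest.

People studying the signalling protein TC10 face something similar. Releasing cells from their dish with trypsin collapses its activity sensor's signal, leaving little for an inactivator to reduce. Treating all samples alike cannot recover that range. In both fields, the preparation alters the very thing under study.

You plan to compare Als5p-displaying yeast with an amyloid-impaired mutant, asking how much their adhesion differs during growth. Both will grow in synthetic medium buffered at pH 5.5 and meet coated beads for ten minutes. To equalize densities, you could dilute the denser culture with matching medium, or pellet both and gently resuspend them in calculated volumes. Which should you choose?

The second route puts live cells under force just before you test them, and whatever that provokes will be counted as their usual behaviour. The centrifuge is your digestion step, and care afterwards may come too late. Nor will matched handling rescue you, any more than it rescues the sensor. Force probably clusters Als5p through its amyloid-forming segments, so the mutant should not respond, and you would overestimate the difference between the growing strains.

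Choose dilution. One spin with gentle resuspension can boost initial Als5p binding about 1.7-fold, though you never touch the vortexer. Read density on an aliquot that you discard, dilute gently, and slowly pipette 1 mL of buffered culture into each tube. Should you ever need another buffer, practise the exchange in the culture's own medium and require agreement with cells that have never been centrifuged.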